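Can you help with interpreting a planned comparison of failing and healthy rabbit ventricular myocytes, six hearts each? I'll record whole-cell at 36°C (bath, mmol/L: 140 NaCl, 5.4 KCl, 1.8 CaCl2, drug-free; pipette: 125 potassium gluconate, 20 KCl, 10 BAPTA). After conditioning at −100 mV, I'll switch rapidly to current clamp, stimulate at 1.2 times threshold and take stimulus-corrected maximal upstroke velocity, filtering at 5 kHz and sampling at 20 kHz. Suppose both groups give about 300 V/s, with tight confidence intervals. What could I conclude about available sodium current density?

Upstroke velocity became an index of sodium current in axons and fast cardiac fibres. It relies on the membrane charging nearly uniformly and on sodium current overwhelming everything else at the steepest point. An isolated rabbit ventricular myocyte suits this well, having no neighbours to load it, and 300 V/s corresponds to a net inward current of 300 pA/pF. That is already normalised to capacitance, so hypertrophy is accounted for.

Your bath leaves L-type calcium and transient outward currents unblocked, and both can change in failure. To conceal a 20% sodium deficit, though, they would have to differ between groups by roughly 60 pA/pF. Their full peaks are only roughly 5 to 20 pA/pF and take milliseconds to develop, while the upstroke reaches its steepest point within a fraction of a millisecond. They should contribute a few percent at most, unlike in nodal cells, where calcium current carries the upstroke.

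I also considered whether the recording could impose the same ceiling on both groups. At 300 V/s, a 100 mV rise takes at least 0.33 ms, compared with a filter rise time of about 0.07 ms and samples every 0.05 ms. With a properly compensated, fast current clamp, that rounds the peak slightly but would not erase a substantial difference.

You could reasonably conclude that available sodium current density during the upstroke is similar in failing and healthy cells under these conditions, with the confidence interval across hearts bounding the difference. Upstroke velocity is not strictly proportional to maximal sodium conductance, so don't transfer those exact limits to channel numbers. The conclusion applies after conditioning at −100 mV with calcium buffered by BAPTA, and leaves open differences in late current or in availability during normal beating.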